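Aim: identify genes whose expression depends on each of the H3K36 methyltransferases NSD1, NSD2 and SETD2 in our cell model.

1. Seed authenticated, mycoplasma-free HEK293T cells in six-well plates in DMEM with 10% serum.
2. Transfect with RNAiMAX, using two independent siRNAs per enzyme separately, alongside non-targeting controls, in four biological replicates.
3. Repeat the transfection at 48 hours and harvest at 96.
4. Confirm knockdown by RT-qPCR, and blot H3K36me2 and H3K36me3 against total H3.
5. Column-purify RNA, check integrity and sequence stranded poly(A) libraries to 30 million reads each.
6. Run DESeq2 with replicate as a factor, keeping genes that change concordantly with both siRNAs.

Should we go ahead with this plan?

Knocking down an enzyme does not immediately remove the mark it wrote, so timing is my first question. H3K36 methylation falls through demethylation, histone turnover and dilution during replication. HEK293T cells divide roughly daily and transfect readily, so 96 hours with a second transfection should allow substantial loss. Overgrowth could slow that dilution, but ordinary attention to seeding density handles it, and the histone blots will show whether the marks fell.

NSD1 and NSD2 both produce H3K36me2, so one may mask loss of the other. A weak change in the bulk blot after NSD1 knockdown would therefore not necessarily mean failure, and RT-qPCR provides a separate check. Redundancy could shorten the gene lists, but the aim concerns dependence on each enzyme individually, so I do not need a double knockdown. SETD2 supplies most H3K36me3, making its blot easier to interpret.

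I also wonder whether the sequencing suits these targets. SETD2 loss can alter splicing and permit transcription from within genes, some of which poly(A) gene counts will miss. That would matter for a study of transcript structure, but stranded libraries at this depth suit a question about gene expression. DESeq2 assumes there is no wholesale shift in one direction. These marks are widespread, but partial depletion is more likely to affect subsets of genes than to scale all transcription, so I see no strong case for spike-ins.

Requiring agreement between two separate siRNAs limits off-target effects, while non-targeting controls account for transfection stress. Some hits will be indirect after four days, but they still count as dependent on the enzyme.

I would go ahead as planned. I am fairly confident the design will identify genes that respond to depletion of each enzyme in these cells, and the remaining risk of missing weak or redundant effects does not justify changing it.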